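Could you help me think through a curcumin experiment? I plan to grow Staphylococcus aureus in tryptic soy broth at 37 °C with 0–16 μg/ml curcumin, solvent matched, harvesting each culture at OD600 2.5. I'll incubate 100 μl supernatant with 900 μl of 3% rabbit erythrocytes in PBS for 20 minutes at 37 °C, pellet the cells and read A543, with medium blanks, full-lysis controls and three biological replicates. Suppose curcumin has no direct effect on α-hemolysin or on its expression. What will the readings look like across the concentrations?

Let's start with what this assay assumes: comparable cultures, and a supernatant that adds neither colour nor membrane activity of its own. Curcumin is coloured and enters membranes, so we should check both.

After the tenfold dilution we have at most 1.6 µg/ml, about 4 µM. Curcumin absorbs mainly near 425 nm and very little at 543 nm in neutral buffer, so its colour is negligible beside the haemoglobin. To protect or lyse this dense red-cell suspension appreciably, we would probably need considerably more, and some will already have degraded or bound to bacteria.

Could slower growth reduce the haemolysin present? Our top dose is well below typical inhibitory concentrations, roughly 100 µg/ml or more, and harvesting at the same OD largely compensates for a modest delay.

So we expect essentially flat readings from 0 to 16 µg/ml, all near the solvent control and, with a haemolytic strain, well above the blanks. Rabbit cells are very sensitive, so that level may be close to full lysis. If so, we should dilute the supernatants to give partial lysis before treating flatness as evidence of no effect. We should also dilute strongly red samples and full-lysis controls into the spectrophotometer's linear range.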